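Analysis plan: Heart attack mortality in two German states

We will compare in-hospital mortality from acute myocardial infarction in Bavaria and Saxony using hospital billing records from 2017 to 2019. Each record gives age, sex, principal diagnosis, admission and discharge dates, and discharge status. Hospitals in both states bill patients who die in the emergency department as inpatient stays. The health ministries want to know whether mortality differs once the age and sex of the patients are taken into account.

Comparisons of inpatient records become distorted when one system bills deaths shortly after arrival as inpatient stays and the other bills them as outpatient visits. The system with the more complete records then looks worse. Here, both states put these deaths in the inpatient file, so the conventional calculation is appropriate.

1. We will count all inpatient cases with a principal diagnosis of infarction in each state, N, including stays that begin and end on the same date.
2. We will count their in-hospital deaths within 30 days, D, and calculate D/N.
3. We will retain transfers in both states.
4. We will standardize both rates to one age and sex distribution and report their ratio with a confidence interval.

No emergency department deaths need adding, because they are already counted. Removing same-day stays would only discard deaths that may reflect early care.

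We will describe any gap as a difference in hospital mortality. It will not by itself establish a difference in quality, since severity, coding, length of stay and deaths before arrival may also vary.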